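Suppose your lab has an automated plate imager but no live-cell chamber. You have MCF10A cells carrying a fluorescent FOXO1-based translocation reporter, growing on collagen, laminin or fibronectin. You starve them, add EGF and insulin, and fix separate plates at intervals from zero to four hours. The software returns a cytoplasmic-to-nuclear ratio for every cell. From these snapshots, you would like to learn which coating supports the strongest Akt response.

Most people would choose the plate fixed at around twenty minutes, since Akt switches on quickly. The trouble is that this plate also records export that Akt did not cause, probably the work of other kinases. In these cells, with this stimulus, specificity arrives only after roughly an hour. Fixation preserves the mixed signal, and subtracting the time-zero plate leaves it intact.

So compare your coatings on later plates, provisionally from ninety minutes onward. Then let inhibitors confirm the choice. On each coating, include unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib. For every fixation time, calculate how far the median ratio has moved from baseline, and divide each drug's change by the vehicle's change. That is the inhibitor-resistant fraction. Even with Akt fully blocked, you should expect a rise on the early plates, followed by suppression. Use the times at which both fractions remain close to zero, provided the vehicle ratios are not saturated.

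Remember that this timing rests on one reporter design, cell line and stimulus. Change any of them, and you must find the boundary again.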